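I could easily read a high automated pollen count as high viability. Yet some varieties carry stained blobs, probably expelled cytoplasm, which the software counts as living grains. A minimum size just below that of real viable grains screens them out.

My reading on bone grafts has a similar twist. Round gaps get recorded as fat cells although they can contain no fat, and are probably residual implant gel. In both, resemblance stands in for composition, and the tally grows.

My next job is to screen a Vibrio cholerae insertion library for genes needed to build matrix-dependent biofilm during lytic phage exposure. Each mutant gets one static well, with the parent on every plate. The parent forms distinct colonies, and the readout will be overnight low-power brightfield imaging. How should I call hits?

My colonies would also be identified by resemblance, so any imitation will count. The equivalent of the blobs is the aggregate that matrix-deficient cells can form after lysis. Wild type lacks these, so a permissive threshold would boost exactly the mutants I want, and I would discard them as normal.

The pollen rule needs inverting, because these intruders are large. I'll grow a matrix-synthesis deletion with and without phage all night, and set a maximum area that removes its aggregates but retains mature parental colonies. Once separate infected deletion wells score near zero, I'll freeze the settings, call hits on filtered biomass and confirm them with a matrix stain.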